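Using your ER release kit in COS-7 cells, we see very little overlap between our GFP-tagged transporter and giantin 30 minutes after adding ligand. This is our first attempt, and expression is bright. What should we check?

Timing is the likeliest issue, since transporters often leave the ER slowly. Fix at 0, 15, 30, 60, 120 and 240 minutes, include a no-ligand control, and see where the GFP sits.

- Persistent puncta suggest incomplete release, common with bright expression. Use a quarter to half as much DNA and titrate freshly diluted ligand.
- Smooth ER suggests slow export or misfolding. If it persists, move the tag or coexpress any required partner subunit.
- Surface signal means you missed the Golgi peak or, if present without ligand, that retention leaks.

Check that giantin shows a crisp perinuclear structure, and run a known secreted reporter to verify the ligand. If the peak remains elusive, release for two hours at 20 °C to trap cargo in the Golgi.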